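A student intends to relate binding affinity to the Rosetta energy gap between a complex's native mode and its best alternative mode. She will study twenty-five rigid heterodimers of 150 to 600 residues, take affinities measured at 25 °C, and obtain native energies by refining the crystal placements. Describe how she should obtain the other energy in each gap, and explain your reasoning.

Model answer. The gap subtracts two minima obtained on different terms: one has a known address, and the other has to be hunted. The best value found in a search can only equal or fall short of the best that exists. When individual attempts travel little, the shortfall may be large without being visible.

Here the native is reliably sampled, but the best alternative may be missed. Gaps will err in the native's favour, and some that appear to favour it may really have the opposite sign. Because the error can differ between complexes, it could distort the relationship with affinity.

She should not rely on standard random-start RosettaDock, which can miss deeper non-native funnels even with 100,000 decoys. Extra work on leading clusters explores only known basins, and two halves of a run can omit the same one.

She should instead run low-resolution replica exchange at three temperatures, from mostly bound to mostly unbound. Each complex needs four independent simulations of five million steps, two with the contact reward capped at −10. After removing the hottest level and interchain scores above +10, she should refine all survivors by the native's protocol. She should take the lowest well-populated non-native funnel, and report a provisional gap only where the independent simulations cover the same regions.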